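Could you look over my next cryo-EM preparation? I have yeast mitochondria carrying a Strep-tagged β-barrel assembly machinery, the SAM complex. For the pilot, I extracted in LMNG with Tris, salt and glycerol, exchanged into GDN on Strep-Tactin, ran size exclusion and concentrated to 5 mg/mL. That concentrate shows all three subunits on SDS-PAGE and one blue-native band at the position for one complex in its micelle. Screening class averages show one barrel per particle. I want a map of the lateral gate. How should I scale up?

The usual approach is to scale up in the same buffers. Its weakness is that salt, glycerol and mild detergent can let extracted SAM complexes pair through exposed barrel edge strands. These inverted dimers have open gates, which would confound your question. When a preparation shows a slower native band or paired barrels, the remedy to try is 200 mM arginine from solubilization through affinity elution.

Your final concentrate, however, already runs as a single complex, and the class averages agree. There is no pairing to suppress, so you need neither arginine nor an additive screen. Go ahead with your existing buffers.

1. Resuspend the larger batch of membranes at the pilot's protein concentration, with protease inhibitors, and keep everything cold. Increase the volume so that the ratio of detergent to protein stays the same.
2. Add LMNG last, extract for the same time as before, and clarify by centrifugation.
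3. Bind the extract to a proportionally larger bed of Strep-Tactin. Wash with the same number of column volumes of your GDN buffer, so that detergent exchange is equally thorough.
4. Elute as you did in the pilot.
5. Run size exclusion in your established buffer. Divide the eluate between runs if it would overload the column.
6. Pool the peak and concentrate it to 5 mg/mL, where you know that it behaves well.
7. Repeat SDS-PAGE and blue-native PAGE on the concentrate to confirm that the larger batch matches the pilot.
8. Freeze grids, inspect the first two-dimensional class averages, and collect the full dataset if they look as before.

You can then refine the particles and model the gate in the ordinary way, as that of a single SAM complex in detergent.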